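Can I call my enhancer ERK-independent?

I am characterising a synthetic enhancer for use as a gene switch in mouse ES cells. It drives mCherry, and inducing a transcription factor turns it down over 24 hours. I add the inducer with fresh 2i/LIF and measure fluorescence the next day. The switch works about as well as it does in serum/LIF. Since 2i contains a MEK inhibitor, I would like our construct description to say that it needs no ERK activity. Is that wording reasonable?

Cells harvested a day after receiving 2i may have had active ERK for most of that day. CHIR99021 brings phospho-ERK back from around hour 8 despite 1 µM PD0325901, with no transgene induction needed. Nanog autorepression shows the danger, since it survives 2i but disappears with PD alone.

Make your deciding condition serum/LIF plus 1 µM PD, where suppression lasts through 24 hours. Run untreated, 3 µM CHIR, and PD plus CHIR cultures beside it, along with your usual medium, allowing two passages for adaptation.

Findings vary between labs, so blot phospho-ERK and total ERK in your line at 1, 4, 8, 12, 16, and 24 hours, with PD and 2i samples sharing a membrane.

For every medium, check that your factor induces properly and compute 1 − (induced/uninduced) using background-subtracted mCherry medians from three or more biological replicates. If the switch fails under PD alone but works where phospho-ERK returns, infer dependence. Your wording is justified only if it works while ERK is demonstrably suppressed throughout.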